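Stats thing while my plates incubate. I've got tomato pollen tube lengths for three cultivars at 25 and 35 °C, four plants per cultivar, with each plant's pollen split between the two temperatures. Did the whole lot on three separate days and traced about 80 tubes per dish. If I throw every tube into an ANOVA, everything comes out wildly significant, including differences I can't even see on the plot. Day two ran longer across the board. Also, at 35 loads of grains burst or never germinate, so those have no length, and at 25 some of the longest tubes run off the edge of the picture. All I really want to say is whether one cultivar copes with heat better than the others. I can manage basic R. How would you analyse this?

I'd reduce each dish to one number and test the cultivar by temperature interaction, which asks whether heat affects the cultivars differently. Tubes in a dish aren't independent replicates, hence your tiny p values.

Take each dish's median length, giving 72 rows, and give the twelve plants unique IDs. With lmerTest loaded and temp and day as factors, fit:

m <- lmer(log(med) ~ cultivar * temp + day + (1|plant) + (1|plant:day), data = d)

This absorbs day two's shift and respects the split pollen. Check the interaction in anova(m), then load emmeans and run:

contrast(emmeans(m, ~ temp * cultivar), interaction = "pairwise", type = "response", adjust = "holm")

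That compares the cultivars' proportional responses to heat.

Keep tubes that leave the picture, since dropping them understates heat damage. The median is unaffected provided their visible lengths already exceed it. Otherwise it's a lower bound, so flag those dishes and tile your images next time.

Don't enter burst or ungerminated grains as zero lengths. Count them from your pictures and analyse cbind(successes, failures) using glmer with family = binomial, the same terms and an added (1|dish). A cultivar whose few survivors grow well isn't necessarily coping.

Finally, plot each plant's 35 to 25 °C length ratio beside its germination. With four plants per cultivar, report confidence intervals, as modest differences could go undetected.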